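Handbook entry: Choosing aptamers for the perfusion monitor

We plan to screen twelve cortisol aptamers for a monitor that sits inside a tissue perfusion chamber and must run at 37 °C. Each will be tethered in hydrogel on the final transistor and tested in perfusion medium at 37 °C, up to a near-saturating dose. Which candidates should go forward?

1. Compare the screening and operating temperatures. A mismatch matters because gel-tethered cortisol aptamers on transistors can fall silent or reverse their response in buffer as temperature changes. Here both temperatures are 37 °C, so one screen is enough.
2. Run blanks, doses and a nonbinding strand in triplicate, so that you count only aptamer-specific responses.
3. Drop the silent candidates, since a response at another temperature would be useless in this chamber.
4. Take the clear responders forward and calibrate them at 37 °C, where they will work.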